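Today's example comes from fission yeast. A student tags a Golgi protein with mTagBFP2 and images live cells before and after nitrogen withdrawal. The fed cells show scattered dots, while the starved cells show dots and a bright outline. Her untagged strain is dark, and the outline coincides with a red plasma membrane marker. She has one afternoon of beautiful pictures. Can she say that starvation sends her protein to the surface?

She cannot say it yet, because the tag may have drawn that outline. In budding yeast, many mTagBFP2 fusions to internal proteins give spurious plasma membrane signal, present in one experiment and absent in the next. If it happens to turn up in your treated sample, it looks just like a response.

Now think about her controls. The dark strain excludes autofluorescence, and the red marker tells her where the light comes from. A fusion misplaced by its tag would pass both.

So she should build a GFP version with the same promoter, linker, terminus and copy number. She then images both strains together, fed and starved, on at least three days, and records each day's fraction of outlined cells. If starvation repeatedly produces outlines in green too, she can claim movement. If they occur only in blue, she reports a probable tag artifact.

I should add that the evidence for this problem is qualitative and does not cover fission yeast or starvation. Her outline could be real, and changing the fluorophore is how she finds out.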